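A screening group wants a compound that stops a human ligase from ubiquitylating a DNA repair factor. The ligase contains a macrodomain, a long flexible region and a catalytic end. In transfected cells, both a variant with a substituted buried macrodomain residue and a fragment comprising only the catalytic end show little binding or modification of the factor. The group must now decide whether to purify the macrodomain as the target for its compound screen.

These blots arise from the behaviour of the whole expressed protein, added to background from endogenous ligases. A buried substitution can disable recognition, but it can also leave a misshapen domain that hinders its neighbours. The short fragment lacks both the macrodomain and any contacts supplied by the flexible region. Both lanes could thus be weak even if the macrodomain were dispensable, and their agreement cannot justify the screen.

It follows that the deciding construct must lack the macrodomain while retaining everything else. Cut at the predicted fold edges and preserve the full flexible region. At comparable expression, measure co-immunoprecipitation and, separately, repair factor recovered with tagged ubiquitin. Include wild type, vector and catalytically inactive controls.

If this construct works, the ligase can reach its substrate another way, so blocking the macrodomain pocket may achieve little. Screening full-length activity is then the safer choice. If it fails across several boundaries while self-ubiquitylation persists, the macrodomain becomes a better candidate. Support for this precaution comes mainly from qualitative overexpression work, so confirm the answer at endogenous levels before committing.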